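To measure how stretch stimulates protein synthesis, physiologists keep an isolated mouse muscle in a bath. In buffer with glucose and amino acids, growth signals switch on without detectable extra synthesis. Complete medium permits both, possibly because it supplies more nutrients.

Similarly, mouse pups separated from their mothers and weaned early onto recovery gel are underweight, with raised stress hormone. On moistened chow they stay near normal, so the apparent effect of separation may be malnutrition. Both provisions look sufficient, yet seem to lack something that growth requires.

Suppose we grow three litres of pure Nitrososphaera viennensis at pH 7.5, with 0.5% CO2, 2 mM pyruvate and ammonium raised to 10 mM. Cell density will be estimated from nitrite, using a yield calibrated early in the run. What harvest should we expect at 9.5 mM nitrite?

The fuel has increased while its supporting ingredients have not, and growth can stop when any one of those runs out. Ammonium corresponds to the muscle's glucose, and nitrite to the signal that appears without new protein. As with the pups, the organism could be blamed for its rations.

Here the ingredient to watch is known. Pyruvate is consumed in scavenging the cells' peroxide, and its shortage probably explains why, in this recipe, density levels off near 1.8 × 10⁸ per mL while oxidation continues. Nitrite will promise about 9 × 10¹¹ cells, but expect nearer 5.4 × 10¹¹, before recovery losses.

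Although the cells fix their own carbon, pyruvate must be scaled with ammonium. Supply at least one mole per two, here 5 mM, and confirm the density by counting before harvest.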